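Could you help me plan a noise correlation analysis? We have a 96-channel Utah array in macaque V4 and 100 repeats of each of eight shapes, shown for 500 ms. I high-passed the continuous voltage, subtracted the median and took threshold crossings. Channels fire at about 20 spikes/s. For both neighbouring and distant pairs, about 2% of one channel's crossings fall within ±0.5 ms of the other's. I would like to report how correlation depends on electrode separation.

A quick correlation over all trials would mistake shared shape preferences for shared variability, so work within each shape. Your existing crossings are suitable for that.

Detection itself becomes a problem when background voltage left after median subtraction drives several electrodes across threshold together. That produces excess submillisecond coincidences and calls for whitening across channels before thresholding. At your rates, chance coincidence is 20 spikes/s times 1 ms, or 2%, which is what you have at both short and long distances. There is no excess to remove, so proceed with the standard analysis.

1. Remove dead channels and trials with broken fixation, using criteria chosen before you see the correlations.
2. Count crossings in the same 500 ms window on every trial, shifted to allow for response latency.
3. For each channel and shape, subtract the mean count and divide by the standard deviation. Omit any channel and shape combination with no variance.
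4. Plot these scores in trial order. Slow drift can raise correlations, so if you see it, report results both with and without removing the slow trend.
5. Pool the scores across shapes and calculate the Pearson correlation for every channel pair.
6. Take separations from the array map, group pairs by distance and average within each group. Check that firing rates are comparable between groups, since lower rates tend to give lower measured correlations.
7. Obtain confidence intervals by resampling whole trials within each shape, keeping all channels together. Pairs share electrodes and should not be treated as independent observations.

In the paper, give the threshold, counting window and firing rates, along with the observed and chance coincidence fractions. Describe the result as a multiunit correlation, because each electrode pools several neurons and can give larger values than isolated cells would.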